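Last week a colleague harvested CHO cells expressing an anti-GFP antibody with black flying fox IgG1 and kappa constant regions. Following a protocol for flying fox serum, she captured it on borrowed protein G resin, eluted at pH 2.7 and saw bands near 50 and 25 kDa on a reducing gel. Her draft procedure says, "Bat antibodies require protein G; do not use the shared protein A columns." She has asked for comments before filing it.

The gel supports her purification, but the prohibition should go. She never tried protein A, and her source concerns polyclonal serum. Recombinant black flying fox IgG1 can be purified in functional form on either resin. Serum may behave differently because it mixes subclasses, although that explanation is untested.

The procedure should choose resin by the construct's subclass and, for an untested Fc, by how well its CH2–CH3 contact residues match those of human IgG1. For this construct it should start with protein A, which typically allows milder elution.

She should load clarified supernatant below capacity and wash with 25 mM Tris, 25 mM NaCl, pH 7.4. She should then elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0, neutralise promptly and exchange into PBS.

Equal yield on the two resins has not been established, so she should compare heavy chain in the load, flow-through and eluate. Substantial unbound intact antibody would justify returning to protein G, whereas free light chain would not. Her original protocol remains appropriate for total serum IgG.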